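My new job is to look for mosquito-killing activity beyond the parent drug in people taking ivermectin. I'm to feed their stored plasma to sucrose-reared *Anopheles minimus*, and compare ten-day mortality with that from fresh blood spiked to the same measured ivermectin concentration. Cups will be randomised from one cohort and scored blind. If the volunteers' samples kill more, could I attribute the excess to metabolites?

Variation between mosquito batches needn't worry me, since both arms come from one cohort. But my unknown and my standard arrive in different vehicles. Whatever the vehicle does to potency gets counted as an extra ingredient, and drug-free blanks can agree perfectly while that happens.

Ivermectin alone kills more *An. minimus* in plasma than in whole blood, so I'd expect an excess even with no active metabolites. Switching to *An. dirus* wouldn't rescue me. There plasma kills fewer, an unexplained reversal that could hide real activity and rules out a common correction.

I'll add fresh, compatible red cells to a hematocrit of 0.45, then match the standards to 0.55 times the plasma concentration. First I must test whether spiked reconstituted and fresh blood agree at partly lethal doses. Lower background mortality would help too, so I'll offer 5% multivitamin syrup with 5% sucrose, which seems to improve survival. Because long supplementation blunts the response, at least in *An. dirus*, I'll switch to 10% sucrose 48 hours after emergence.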